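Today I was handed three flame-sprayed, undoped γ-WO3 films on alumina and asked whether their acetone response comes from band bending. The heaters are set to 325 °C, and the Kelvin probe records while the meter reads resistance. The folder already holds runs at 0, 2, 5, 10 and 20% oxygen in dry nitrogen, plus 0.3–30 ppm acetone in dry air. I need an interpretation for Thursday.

My instinct is to calibrate on oxygen, but this material can give a non-monotonic resistance–work function curve, perhaps because adsorbed oxygen molecules change surface dipoles. That cause is unproven, but I can test the reference. Do R and φ both rise reversibly, with ln R linear in φ? If not, I will leave it unfitted.

Acetone may still behave, so I will fit it independently to ln(R/R_air) = Δφ/(mkT). If it is straight, that slope becomes my guide. An m near one would be consistent with depletion control without proving that affinity stays fixed.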